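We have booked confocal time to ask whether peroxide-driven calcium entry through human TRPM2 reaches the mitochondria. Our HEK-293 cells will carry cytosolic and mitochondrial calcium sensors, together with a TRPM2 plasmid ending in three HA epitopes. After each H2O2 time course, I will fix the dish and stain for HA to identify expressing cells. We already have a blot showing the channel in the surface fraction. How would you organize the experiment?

Run as described, it could wrongly suggest that TRPM2 contributes almost nothing to mitochondrial calcium. HA-positive cells would hold surface channels that scarcely respond, because a C-terminal triple HA nearly silences the human channel's H2O2 response and sharply cuts its ADP-ribose currents. Neither staining nor your blot would expose the defect.

Before using the microscope, trim the translated tag to one epitope by engineering a stop codon right after the first repeat. This largely rescues the channel. Read through the region by sequencing to verify the frame and the position of the stop.

Devote the first session to cytosolic H2O2 responses in single-HA, untagged and mock dishes. If you can borrow a patch rig, also compare current densities with 0.2 and 0.6 mM ADP-ribose, holding pipette calcium constant. Support for the rescue is limited, so repeat your key mitochondrial observation with untagged channel.

Then work out staining conditions for the lone epitope. If cells look dim, adjust the antibody concentration or detection settings, since restoring the repeats would bring the defect back.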